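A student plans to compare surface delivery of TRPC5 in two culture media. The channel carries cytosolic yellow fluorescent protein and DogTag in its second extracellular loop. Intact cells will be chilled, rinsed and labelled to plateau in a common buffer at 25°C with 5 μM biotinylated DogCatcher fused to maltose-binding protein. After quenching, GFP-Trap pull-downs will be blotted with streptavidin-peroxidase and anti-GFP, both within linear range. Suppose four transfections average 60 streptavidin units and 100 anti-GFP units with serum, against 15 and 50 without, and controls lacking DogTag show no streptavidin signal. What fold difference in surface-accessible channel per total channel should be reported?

Labelling at 25°C slows membrane traffic without stopping it, so channels arriving at the surface during the incubation could also be tagged. To distort the comparison, this would have to add substantially to the signal, and by different proportions in the two groups. Here both are rinsed into the same buffer, removing the serum difference during labelling, and the signal reaches a plateau, which argues against appreciable continuing delivery. A channel internalised after labelling keeps its covalent tag and is still recovered. Traffic during labelling is therefore unlikely to change the answer.

The controls lacking DogTag establish specificity, and both signals are in the linear range, so streptavidin can be divided by anti-GFP, which recognises the yellow fluorescent protein and reports total recovered channel. With serum the ratio is 60/100 = 0.60, and without serum it is 15/50 = 0.30. The fourfold difference in raw streptavidin signal thus includes a twofold difference in total channel.

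**The student should report twofold more surface-accessible TRPC5 per total channel with serum.**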